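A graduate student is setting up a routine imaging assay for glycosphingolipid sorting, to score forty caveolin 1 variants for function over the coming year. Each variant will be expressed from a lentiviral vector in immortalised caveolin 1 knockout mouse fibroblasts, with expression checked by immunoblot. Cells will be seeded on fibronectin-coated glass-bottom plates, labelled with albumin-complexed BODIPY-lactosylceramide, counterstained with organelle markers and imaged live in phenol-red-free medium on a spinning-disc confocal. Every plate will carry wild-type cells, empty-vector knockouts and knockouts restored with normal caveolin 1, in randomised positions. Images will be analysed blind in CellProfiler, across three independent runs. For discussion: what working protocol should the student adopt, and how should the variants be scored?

Before choosing a score, I need to know what losing caveolin 1 should do to this probe. The familiar assay uses a brief, light label and reads delivery to the Golgi, largely on the strength of how human skin fibroblasts behave. Immortalised mouse knockouts have had time to adapt and retain other endocytic routes, so they may internalise the lipid and deliver it quite normally. Caveolae may matter mainly when the membrane has excess glycosphingolipid to handle, with the surplus going to lysosomes in their absence, though results on this differ between laboratories. A standard pulse could therefore make dead variants look functional. The plate controls would expose that failure, but would not supply conditions that work.

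The dye raises a second concern. Concentrated BODIPY emits red as well as green, so a compartment full of probe could appear to colocalise with a red organelle marker, especially at heavier loading.

Other worries seem smaller. Immunoblots will identify poorly expressed variants, and the restored knockouts account for transduction and clonal differences from wild type. Fibronectin influences caveolar trafficking, but it is the same in every well, and live imaging avoids fixation disturbing the lipid.

I would keep the platform with two precautions. First, pilot the three control lines across probe loads and chase times, from a conventional short pulse to heavier loading over several hours, stripping surface probe with fatty-acid-free albumin before imaging. Fix the protocol only where knockouts separate clearly and normal caveolin 1 reverses the difference. Second, use far-red organelle markers, checked against probe-only wells. My provisional score would be the fraction of internal probe in lysosomes per cell, scaled on each plate from zero for empty vector to one for full rescue, and read alongside expression. I'm fairly confident the pilot is needed, though less sure that lysosomal accumulation will be the best endpoint. If no condition shows rescue, the screen should not start.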